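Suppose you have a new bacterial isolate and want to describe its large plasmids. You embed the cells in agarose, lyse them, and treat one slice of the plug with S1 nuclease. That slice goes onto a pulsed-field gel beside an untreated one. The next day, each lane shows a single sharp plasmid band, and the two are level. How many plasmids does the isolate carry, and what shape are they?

Most people count bands and answer "one, linear," but bands give only a minimum. A large circle can remain in the untreated well. Open it with S1, and it runs at its true length, right on top of any linear plasmid of similar size. The band may brighten, but copy number and loading affect brightness too.

So ask which sequences are where. Sequence the genome, pursue the unplaced contigs, and confirm candidate circles by sequencing outward PCR products. Make a probe for each replicon and check that it recognizes no other. Now blot both lanes, and please keep the wells on the gel! A retained circle reveals itself by signal in the untreated well and in the treated band.

What if a probe marks the band in both lanes? That still doesn't prove linearity, because some circles migrate untreated, and laboratories differ in what they see. Cut once, well away from the supposed ends. A circle gives one full-length piece, while a linear molecule gives two shorter pieces, though your probe may detect only one.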